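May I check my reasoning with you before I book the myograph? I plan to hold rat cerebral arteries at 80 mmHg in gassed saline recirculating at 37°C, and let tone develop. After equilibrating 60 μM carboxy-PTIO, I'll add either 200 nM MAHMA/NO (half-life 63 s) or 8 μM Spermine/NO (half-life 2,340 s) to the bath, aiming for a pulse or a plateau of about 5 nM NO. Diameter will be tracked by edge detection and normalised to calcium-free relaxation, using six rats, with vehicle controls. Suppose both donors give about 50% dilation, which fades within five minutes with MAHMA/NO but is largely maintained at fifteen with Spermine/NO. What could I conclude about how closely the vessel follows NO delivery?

I'll start with what the saline does besides bathing the artery. Could it wash the pulse away? It recirculates, so the donor returns to the chamber. Gassing and tubing can remove NO, but 60 μM carboxy-PTIO already limits its lifetime to roughly a second, so those losses should be minor. Sustained dilation with Spermine/NO in the same circuit also argues against washout. Mixing just needs to be quick compared with 63 seconds.

Next I wonder whether the scavenger runs down or its products interfere. Assuming two NO per donor, both additions initially release roughly 4–5 nM per second. Over fifteen minutes, Spermine/NO therefore consumes only about 4 μM scavenger, leaving ample reserve. The resulting few micromolar nitrite should do little in oxygenated saline at normal pH, and any effect of scavenging endogenous NO is already in the equilibrated baseline.

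Then there are the donors' leftovers. Spermine can affect calcium channels, but roughly 2 μM is released here, well below the concentrations usually needed to relax arteries. Buffering and the vehicle controls cover the alkaline stock solution.

I'd therefore accept your reading. MAHMA/NO release falls to about 4% by five minutes, whereas Spermine/NO retains about 77% at fifteen, matching your two responses. You could conclude that dilation follows NO delivery over minutes, reversing as NO falls and persisting without marked desensitisation while it is supplied. You couldn't claim second-by-second tracking or strict proportionality, because mixing and the nonlinear concentration-response relationship also shape the trace.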